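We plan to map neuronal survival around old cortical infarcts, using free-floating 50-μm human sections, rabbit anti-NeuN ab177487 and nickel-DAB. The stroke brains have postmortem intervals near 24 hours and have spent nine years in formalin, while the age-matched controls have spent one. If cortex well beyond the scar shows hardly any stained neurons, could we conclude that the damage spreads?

Best answer: You would be judging abundance through one binding site in differently treated samples. A covered site reads as a missing target. The blood protein C1r can almost vanish from an immunoassay until its complex is dissociated, probably because its partners hide it.

Formalin cross-links may similarly conceal NeuN, mostly in your stroke group, so you could mistake storage for spreading damage.

Survival of the signal depends on the particular antibody. Yours works at one year but can fail from five, whereas mouse ab104224, also monoclonal, can work at twenty. Laboratories report mixed results, so try it at 1:5,000 beside yours on both groups, confirming neurons with cresyl violet. Then find controls fixed equally long, since NeuN, Nissl and Iba1 can fade while GFAP can rise.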